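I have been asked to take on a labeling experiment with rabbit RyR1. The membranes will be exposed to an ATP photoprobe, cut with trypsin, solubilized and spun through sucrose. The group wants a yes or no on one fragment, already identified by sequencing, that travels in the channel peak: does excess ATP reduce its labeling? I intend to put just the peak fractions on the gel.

Would I need the other fractions? I would if I were comparing regions, because the nicked channel sediments normally while leaving most of one heavily labeled fragment higher up. But my question concerns a single known band in the peak, and label elsewhere cannot alter whether that band is competable. I will prepare matched samples with and without excess ATP, keep detection linear, and compare the band's label-to-stain ratios. A reproducibly lower ratio with ATP means yes. The peak fractions are enough, so I will go ahead.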